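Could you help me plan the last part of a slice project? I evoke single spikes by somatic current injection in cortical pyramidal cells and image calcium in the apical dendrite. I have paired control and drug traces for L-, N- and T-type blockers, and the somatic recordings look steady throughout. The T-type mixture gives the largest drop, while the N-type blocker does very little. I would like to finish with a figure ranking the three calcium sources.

Hold the ranking until you have measured the dendritic spike, which can change while the soma looks steady. In mouse layer-5 proximal apical dendrites, ML218 plus NNC 55-0396 lowers it, probably reducing entry through other subtypes too. N-type block widens it by withdrawing BK potassium channel activation, and the extra influx can outweigh what was blocked. Laboratories disagree on these effects, so test your own cells.

1. Load JPW1114 for 30 minutes, repatch without dye, and image your calcium site at 20 kHz with identical drug delivery. Correct bleaching and average about four trials, using 8–10 cells.

2. Compare heights, align peaks, and subtract control from drug. Judge differences at 0–0.5, 0.5–1 and 1–2.5 ms after the peak against prestimulus noise.

3. If the first window shows widening, or calcium rises, apply 1 μM iberiotoxin before the blocker. Calculate 1 − (calcium with both)/(calcium with iberiotoxin), which describes the broadened spike.

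4. If the spike shrinks, leave that share unresolved and try a chemically unrelated blocker.

Until then, label your bars as drug-sensitive fractions that may include spike changes.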